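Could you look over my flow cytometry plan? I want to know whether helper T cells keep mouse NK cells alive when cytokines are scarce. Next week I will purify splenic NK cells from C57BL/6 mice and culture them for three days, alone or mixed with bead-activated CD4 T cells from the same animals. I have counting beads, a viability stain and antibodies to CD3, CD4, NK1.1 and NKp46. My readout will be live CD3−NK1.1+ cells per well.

Surface proteins can move between touching cells. Human NK cells can acquire CD3 from activated T cells, so your gate could disguise better survival. This is unconfirmed for your mouse system, so check it directly.

Label all NK cells with CFSE before plating. At harvest, disperse conjugates with EDTA and count live, single, dye-positive NKp46+ cells. Keep those dim for CD3 or CD4, excluding only events as bright as that well's T cells. For each mouse, calculate 1 − (CD3-negative NK count/inclusive NK count). A larger loss in mixed wells means your original gate would understate the benefit.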